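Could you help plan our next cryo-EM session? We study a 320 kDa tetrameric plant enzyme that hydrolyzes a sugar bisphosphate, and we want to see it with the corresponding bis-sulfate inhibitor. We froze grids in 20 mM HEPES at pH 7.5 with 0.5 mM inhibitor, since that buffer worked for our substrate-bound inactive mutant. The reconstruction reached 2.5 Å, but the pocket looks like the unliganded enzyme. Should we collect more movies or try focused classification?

Spend the next few days on inhibition assays across pH. More particles will help little if hardly any carry inhibitor. Sulfated mimics can have a very different pH preference from the phosphates they imitate, and potency can differ by two orders of magnitude over about 2.5 units. A buffer that suits the substrate may therefore leave your inhibitor unbound.

Begin with a series running from pH 7.5 through the activity optimum and well beyond it. Obtain Km and IC50 at each point, using the same substrate concentration, [S], for all inhibitor titrations.

Next, convert the values with Ki = IC50/(1 + [S]/Km), provided inhibition is competitive. The fraction bound is at most about [L]/([L] + Ki), where [L] is free inhibitor. If Ki were 2 mM, for example, your present grids would have only a fifth of their sites filled. Competing ions could reduce that further.

Purify the protein as usual, then exchange it shortly before freezing into the most inhibitory pH at which the tetramer stays intact. Use fresh buffer, concentrated enough to hold that pH against the protein stock and ligand, and verify the final mixture. Add inhibitor as close to its solubility limit as ice quality and contrast allow.

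Keep the pH, buffer and inhibitor unchanged through every dilution up to vitrification. If particles aggregate, reduce the incubation time or make the exchange gradually.

Finally, inspect the map before placing a ligand. Require density for the sugar and both sulfates, and use an asymmetric feature to assign direction. One blob may be a free anion. If the site is vacant, recheck pH before extending incubation.

This approach rests on limited crystallographic experience, although the same binding equilibrium governs a grid sample. Your titrations will show whether it applies. Tight inhibition in your current buffer would mean keeping it and moving on to classification.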